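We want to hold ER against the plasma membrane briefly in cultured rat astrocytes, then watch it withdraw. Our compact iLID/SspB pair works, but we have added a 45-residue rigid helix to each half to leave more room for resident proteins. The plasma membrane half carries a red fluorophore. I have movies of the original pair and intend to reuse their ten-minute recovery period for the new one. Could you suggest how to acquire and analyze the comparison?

Plan a much longer recording. Adding those helices changes persistence along with spacing. Expect the new contacts to appear sooner, expand into larger islands, withdraw more slowly and flatten out further above baseline. It may seem that separating the anchors should dilute the partners and hasten release, but that argument gives the reverse of the real order. Even a compact pair can take around six minutes to recover halfway, so ten minutes will poorly define either plateau.

1. Estimate the spacing. Your 90 added residues, at 0.15 nm apiece, contribute 13.5 nm. With roughly 9 nm for the original pair, the gap is about 23 nm. Label this as an estimate.
2. Select astrocytes with comparable expression and illuminate them identically. Excess protein imitates a longer spacer by enlarging contacts, while brighter light accelerates both phases.
3. Collect a baseline, stimulate, and follow withdrawal using only non-activating excitation. Try 45 minutes initially and continue if the signal is still drifting.
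4. Make masks from the red channel with a top-hat filter and Otsu threshold, since an ER label would confuse tubules with contacts. Discard intracellular puncta already present at baseline. Extract area fraction, mean size and density, expecting size to change much more than density.
5. Describe assembly with A(t) = A₀ + ΔA(1 − exp(−k_on·t)) and withdrawal with A(t) = P + (A_peak − P)exp(−k_off·t). Let the plateau P float, since pinning it to baseline A₀ distorts the rate.
6. Give each half-time as ln2/k and the fraction remaining as (P − A₀)/(A_peak − A₀). Confirm a return to baseline before restimulating.

The evidence comes from only a few rigid lengths in cultured mammalian cells, so let your own comparison establish the size of the effect in astrocytes. If brief attachment matters more than protein access, keep the compact pair.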